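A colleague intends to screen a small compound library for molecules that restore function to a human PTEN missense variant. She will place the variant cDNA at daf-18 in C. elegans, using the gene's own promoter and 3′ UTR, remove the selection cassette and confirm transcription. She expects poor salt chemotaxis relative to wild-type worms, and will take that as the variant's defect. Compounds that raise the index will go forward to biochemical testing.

The plan cannot attribute the defect to the variant. In this construct, even reference PTEN can give deletion-like behavior despite an accurate insert and intact mRNA. A compound could thus repair the variant protein completely and still be discarded.

She should begin with a reference strain in the configuration that gives at least partial rescue. It consists of the daf-18 promoter, GFP::T2A, in-frame PTEN with its stop codon, the unc-54 3′ UTR, and the neomycin resistance and pharyngeal GFP cassette left between its loxP sites. Swapping only the UTR would be a gamble, because the benefit has not been traced to one component.

She also needs a null made with the same guide and arms. Both strains should run beside wild type on the same day, on replicate plates. With reference rescue established, she can build her variant and a known inactive control identically. The reference then marks what full repair would look like.

I recommend holding the screen until the variant shows a clear deficit against that rescuing reference.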